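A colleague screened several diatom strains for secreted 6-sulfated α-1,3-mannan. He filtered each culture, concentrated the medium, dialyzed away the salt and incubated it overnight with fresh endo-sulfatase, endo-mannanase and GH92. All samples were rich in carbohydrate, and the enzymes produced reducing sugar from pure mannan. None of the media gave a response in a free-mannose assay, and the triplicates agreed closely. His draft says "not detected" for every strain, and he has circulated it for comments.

The draft should say "inconclusive." Its main weakness is that the medium never went through anion exchange. Dialysis removes salt but leaves the accompanying polymers, and enzymes that work well on pure mannan can do nothing in such exudate. Triplicates would all share that failure, while total carbohydrate says nothing about whether digestion occurred.

The readout is a separate fault. This enzyme set stops mostly at mannose-6-sulfate, so even a successful digest would offer his assay little to detect.

He should repeat the screen with roughly 200 mL of each filtrate bound to an anion exchanger, washed at 1.35 M NaCl, eluted at 2.5 M and desalted. Because strains and resins vary, he should first trace mannose across salt steps by acid hydrolysis. A broad 0.5–5 M fraction can be enough for a yes-or-no answer, as perfect separation is not always required.

The digests need excess enzymes, at 0.01–0.1 mg/mL, in 10 mM MOPS (pH 7.5) with 0.5 M NaCl and calcium-supplying sea salts, alongside undigested controls. He can then either use PAHBAH or keep his mannose assay and precede it with an exo-acting mannose-6-sulfate sulfatase. Fluorophore-assisted electrophoresis can confirm positives through a ladder that GH92 converts to the sulfated monomer.

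For amounts, he should read control-corrected signals against digested pure mannan, then divide the eluate's mannan mass by both culture volume and fractional column recovery. Recovery should be measured with a known load and will probably be near 0.8. Preparative yield is too low to serve instead.

Every remaining negative needs a mannan spike in the purified sample and in buffer. A shortfall in the sample sends it back for further purification. Equal gains permit "not detected," though only for this type of mannan.

Support for the inhibition is thin and its cause unidentified. Spiking his leftover dialysates and reading them with PAHBAH would show whether it affected this screen.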